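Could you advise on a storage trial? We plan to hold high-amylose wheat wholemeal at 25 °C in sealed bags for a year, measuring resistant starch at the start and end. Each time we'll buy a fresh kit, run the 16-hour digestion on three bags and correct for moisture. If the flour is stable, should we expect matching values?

Your time points coincide with separate reagent purchases. Manufacturing leaves some properties uncontrolled, so restocking can create a step in the data. Immunologists find that equal concentrations of alpha-1-antitrypsin from different makers affect blood cells differently, probably because of how each is purified.

Your vulnerable purchase is pancreatic α-amylase, and stable flour could seem to gain or lose resistant starch. A different lot can double or halve wholemeal values while kit controls and purified starch stay put. Flours respond unequally, so dividing by a reference flour won't reliably fix it.

Reserve one lot for the year, stored as directed, and include frozen aliquots of your starting flour in every run. If you must change lots, assay the frozen and aged flour together.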